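Dear student,

Anyone preparing worm RNA might assume that a good yield means a good sample. However, softening the animals in warm detergent and protease can leave the yield unchanged and the RNA in pieces, probably because nucleases stay active while the worm slowly opens.

Physiologists place similar faith in ice, yet chilled mouse blood can lose most of its plasma arginine in two hours, probably to an enzyme still at work. Both procedures give destructive reactions time to run. That brings me to your proposal.

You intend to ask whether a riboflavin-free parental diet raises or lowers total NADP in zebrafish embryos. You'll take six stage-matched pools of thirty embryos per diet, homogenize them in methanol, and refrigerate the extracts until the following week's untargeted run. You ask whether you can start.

Your homogenization resembles the worm's slow opening, and your refrigerator the ice bucket. NADP+ and NADPH probably degrade and interconvert under such handling, and diet might alter how fast. I can't say which group would lose more.

In cultured cells, untargeted profiling can report the wrong direction despite matched replicates. I suspect the same risk in embryos, so please add a targeted measurement before starting. Disrupt fresh pools immediately in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. Neutralize after three minutes on ice, using 9 µL of 15% ammonium bicarbonate per 100 µL, and quantify both forms by LC-MS that day. Pilot this with spikes in both diet groups, which should show similar recovery, and compare a prompt aliquot with a week-old one. Then check your direction against the panel's precursors and pentose phosphate intermediates before reporting it.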